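When true exceptions are scarce, mistakes on ordinary cases can dominate their count. I've been reading about malaria gene disruption, where technical failures make dispensable genes look essential. Repeating the selection preserves any construct fault, so extra effort doesn't cure the overcount.

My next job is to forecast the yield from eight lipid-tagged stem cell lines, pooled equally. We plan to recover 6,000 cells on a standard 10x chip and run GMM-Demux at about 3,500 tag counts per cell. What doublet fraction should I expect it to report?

Again I'm counting a small class beside a huge one, so slight leakage will swell it. Singlets are my dispensable genes, and false second tags my failed constructs. Loading predicts 4.8% doublets, with 4.2% between lines, but I expect a higher report, at the expense of good cells.

Unlike repeated selection, extra effort here can do harm. GMM-Demux and HTODemux can miscall more singlets past an optimal depth, probably by promoting contamination to signal. The evidence is too sparse to say how many.

Being far above 100 counts, I'll use demux_tags or deMULTIplex2 and compare with 4.2% before considering more reads. A lower figure isn't automatically better, since hashSolo and loosened hashedDrops can pass doublets. I'll count unassigned cells as well, which default hashedDrops can inflate.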